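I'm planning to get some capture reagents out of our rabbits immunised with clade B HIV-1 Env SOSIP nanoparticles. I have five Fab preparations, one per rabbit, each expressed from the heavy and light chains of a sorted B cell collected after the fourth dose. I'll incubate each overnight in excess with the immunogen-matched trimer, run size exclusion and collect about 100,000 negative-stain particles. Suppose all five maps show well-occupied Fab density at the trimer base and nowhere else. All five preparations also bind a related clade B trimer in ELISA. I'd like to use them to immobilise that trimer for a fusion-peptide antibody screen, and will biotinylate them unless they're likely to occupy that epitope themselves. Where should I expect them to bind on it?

Each preparation comes from the paired chains of one B cell, so each should contain a single binding specificity. That determines how far you can carry the maps over. With Fabs digested from serum, a map could show a dominant base response while a minor, unseen population produced the ELISA signal on another trimer. Your recombinant preparations have no such hidden population, so the molecule you mapped is also the one that cross-reacts.

Could that same Fab recognise the base on one trimer and the fusion peptide on its relative? It would need to lose its original interaction and gain a different one with the same binding surface. Recognition of the corresponding patch is much more likely. Sequence differences may weaken binding or tilt the approach, but should rarely relocate it.

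Negative stain cannot identify individual contacts or resolve the flexible fusion peptide, but it can place a whole Fab. With excess Fab, overnight incubation and good occupancy, a second strong site is unlikely to have been missed. Nor does nanoparticle immunisation make the assignment suspicious, since the base can remain partly accessible or become exposed as particles come apart.

The fusion peptide lies on the lower flank of the trimer, close enough that a Fab leaning outward from the base could crowd an incoming antibody. Some base binders might also loosen the trimer. However, your maps would show assembled complexes after an overnight incubation, which argues against serious disruption, and capture from underneath should generally leave the flank accessible. Neither possibility justifies mapping all five again.

I would expect all five to bind the base of the related trimer, and I would go ahead and biotinylate them. When setting up the screen, confirm that a known fusion-peptide antibody that recognises this strain still binds the trimer captured by each Fab. I am highly confident about the location, and somewhat less certain that all five will capture equally well.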